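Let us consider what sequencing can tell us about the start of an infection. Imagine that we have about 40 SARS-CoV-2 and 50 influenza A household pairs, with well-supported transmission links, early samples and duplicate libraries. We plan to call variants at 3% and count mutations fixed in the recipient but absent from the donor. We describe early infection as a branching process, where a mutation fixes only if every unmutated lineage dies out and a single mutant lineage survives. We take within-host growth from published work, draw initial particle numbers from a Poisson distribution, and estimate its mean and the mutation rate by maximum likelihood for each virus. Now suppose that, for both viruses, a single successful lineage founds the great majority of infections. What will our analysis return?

With one successful lineage, a mutation arising in the first rounds of replication can pass to every surviving descendant. With several, unmutated descendants almost always persist and prevent fixation. We therefore expect many pairs with no fixed mutations and a minority with one or a few, and the shape of this distribution helps us separate founder number from mutation rate.

We might worry that real doses vary more than a Poisson distribution allows. To mislead us about the typical infection, that variation would have to conceal a substantial share of infections with many founders. Here the great majority have just one, and a Poisson distribution with a small mean, conditioned on infection occurring, describes that well. We might understate a rare tail of large inocula without changing our conclusion.

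For both viruses, we should obtain a small mean initial particle number, a per-replication mutation rate with fairly broad uncertainty, and a fitted bottleneck in which most infections descend from a single successful particle.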